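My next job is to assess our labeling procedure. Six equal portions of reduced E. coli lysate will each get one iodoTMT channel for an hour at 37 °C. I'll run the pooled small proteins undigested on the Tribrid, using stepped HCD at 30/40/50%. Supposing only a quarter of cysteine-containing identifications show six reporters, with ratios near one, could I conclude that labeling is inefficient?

I would be judging whether something is present by a signal that has to be released from it, under conditions chosen for another task. Silence could then mean merely that the conditions were wrong for release.

My energies suit backbone cleavage, and intact proteoforms need much more to give up reporters. About a quarter complete, with sensible ratios, is what well-labeled material can give. I might rework perfectly good chemistry.

So I couldn't conclude that. I'll judge labeling from precursor masses, looking for one tag per cysteine. For reporters, I'll pair an 80% HCD scan with a 25% CID identification scan on each precursor. That should roughly double completeness, at the price of about 30% of identifications. Even then I should expect only around 60%, and won't count the remainder as unlabeled.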